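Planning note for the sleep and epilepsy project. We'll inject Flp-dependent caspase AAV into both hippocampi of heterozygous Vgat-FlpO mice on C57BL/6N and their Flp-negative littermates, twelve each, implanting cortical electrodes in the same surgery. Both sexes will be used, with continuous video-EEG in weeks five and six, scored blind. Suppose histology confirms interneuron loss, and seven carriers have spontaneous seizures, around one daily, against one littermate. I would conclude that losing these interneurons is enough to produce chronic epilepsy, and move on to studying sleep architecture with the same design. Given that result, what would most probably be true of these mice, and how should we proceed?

Seven of twelve against one of twelve is a substantial difference, and hippocampal interneuron loss is a credible cause of seizures. Surgery, electrodes and viral exposure are shared, so they might explain the single littermate but hardly the gap. Blind, continuous recording makes scoring bias and missed daily seizures small concerns.

The comparison isolates ablation, however, only if the driver allele is harmless. Every ablated mouse carries Vgat-FlpO and no control does. The usual lines are insertions into the gene for the vesicular GABA transporter itself. Even a cassette designed to preserve expression can alter the amount or function of that protein, weakening inhibition throughout the brain from development onward. One intact copy reduces this risk without excluding it, and a line can look normal in routine circuit experiments while having a brief daily seizure that only EEG would catch. Histology confirms that cells died, but cannot show that the seizures began afterward, and there is no baseline recording.

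The likeliest reading, held with only moderate confidence, is that the carriers are already predisposed to seizures, with some possibly epileptic without caspase, and that the lesion adds an unknown amount. Sufficiency would therefore remain unproven. The same confound would follow the project into sleep architecture, which depends heavily on GABA release outside the hippocampus.

Before moving on, record heterozygous carriers given a Flp-dependent fluorophore virus alongside carriers given caspase, with identical surgery and timing. If the control carriers stay quiet, the ablation reading is well supported and they become the sleep controls. If they seize, change the driver.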